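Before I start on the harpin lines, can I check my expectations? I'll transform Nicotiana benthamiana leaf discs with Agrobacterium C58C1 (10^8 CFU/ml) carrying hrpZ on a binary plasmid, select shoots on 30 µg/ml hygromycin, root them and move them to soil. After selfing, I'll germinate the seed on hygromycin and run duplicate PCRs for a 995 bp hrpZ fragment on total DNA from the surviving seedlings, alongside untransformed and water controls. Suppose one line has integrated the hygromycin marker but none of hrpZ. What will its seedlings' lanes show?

A PCR on total DNA shows integration only if the plant genome is the sole source of template, so I need to ask whether that holds for these seedlings. Agrobacterium can persist in shoots regenerated from infected discs, and its binary plasmid would give exactly the same 995 bp product. If I were testing the primary transformants, I would take that seriously.

Here, though, the material is a generation removed. The bacteria would have to reach the flowers, get into or onto the seed, survive drying and the usual surface sterilisation, and retain the plasmid in sufficient numbers to amplify from the seedlings. That isn't impossible, but seed transmission is uncommon, so I wouldn't expect it to produce bands in this line.

Hygromycin survival doesn't imply that hrpZ is present, because selection needs only the marker. With a single insertion locus, about three quarters of the selfed seedlings should survive, and none will have hrpZ to inherit.

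I therefore expect no 995 bp band in either duplicate, just like the untransformed and water controls. The line will be hygromycin resistant but hrpZ negative. Amplifying the marker from the same extracts would confirm that the empty lanes came from usable DNA.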